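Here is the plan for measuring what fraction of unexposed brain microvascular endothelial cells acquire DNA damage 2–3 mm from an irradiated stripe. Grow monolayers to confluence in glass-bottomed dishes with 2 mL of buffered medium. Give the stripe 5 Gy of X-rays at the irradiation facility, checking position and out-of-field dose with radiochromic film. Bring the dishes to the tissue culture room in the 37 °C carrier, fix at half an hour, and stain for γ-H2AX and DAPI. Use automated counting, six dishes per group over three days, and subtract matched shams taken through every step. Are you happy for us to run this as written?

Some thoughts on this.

Scattered X-rays are the first way your supposedly unexposed cells could acquire foci, but the film will tell you about that dose. Replication also produces γ-H2AX, though confluence reduces it and shams estimate what remains. Half an hour leaves little time for damaged cells to detach, or for irradiated ones to migrate millimetres, so neither worries me much.

That leaves how a signal gets from the stripe to the scored cells. Some may pass through cell junctions, while some is released into the medium. In still liquid over thirty minutes, a small molecule diffuses roughly one or two millimetres and a protein about half a millimetre. Your scoring zone therefore lies around the edge of diffusive reach, where exposure should be sensitive to fluid movement.

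Then you pick up the dishes and carry them. Two millilitres will slosh, sweeping medium from above the stripe across the monolayer. This could deliver damaging factors to cells they would not otherwise have reached, or dilute a local signal until it has no effect. The warm carrier does not prevent this. Nor can the shams correct it, because they experience the motion without having an irradiated stripe's secretions to redistribute. Even a stationary dish has some convection, but carrying should add considerably more mixing.

I am confident that the medium will mix, and less sure how far, or in which direction, that will move your count. Because your result is tied to a particular distance, I would change this one step before running it. Leave the dishes undisturbed at 37 °C where they are irradiated, fix them there at thirty minutes, and transport them afterwards, treating the shams identically.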